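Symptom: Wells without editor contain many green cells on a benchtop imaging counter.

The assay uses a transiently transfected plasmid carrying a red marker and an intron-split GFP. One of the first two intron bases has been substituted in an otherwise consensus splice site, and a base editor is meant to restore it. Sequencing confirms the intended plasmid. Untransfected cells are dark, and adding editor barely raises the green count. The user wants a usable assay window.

The usual response is to prepare fresh plasmid or raise the green threshold, but both assume that one donor substitution stops splicing. Between consensus flanks, it generally leaves a substantial fluorescent population. The likely cause is continued U1 recognition combined with high plasmid copy number, whichever instrument counts the cells.

Remedy: Treat the present construct as a candidate on state, and add a second hit that the editor can reverse. Changing the other donor base is the most direct choice. Alternatively, keep the editable donor change and alter one flank. Avoid altering both flanks, which can silence even a repaired donor.

Verification: Build several off constructs and their predicted products, since this behavior is established for only one intron. Compare them with the parent without editor, and retain a pair with background signal before the edit and strong signal after it. Check that nickase or nuclease alone does nothing. Sequence edited reporters, then clone and test bystander products.

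Reporting: Among red cells, divide the green percentage with editor by that of the cloned on state, using identical thresholds. Include intensity.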